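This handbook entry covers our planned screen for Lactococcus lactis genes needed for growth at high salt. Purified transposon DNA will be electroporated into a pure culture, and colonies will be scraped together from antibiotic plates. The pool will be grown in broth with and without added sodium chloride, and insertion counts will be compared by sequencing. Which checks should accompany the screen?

Routine purity checks are sufficient. A dedicated search for E. coli is called for when a library is pooled after conjugation and given to germ-free animals, where a second species can go unnoticed by recipient-specific qPCR. Here the transposon arrives as purified DNA and the pool stays in broth, so there is neither a live donor nor an animal to test.

1. Streak the starting culture on nonselective agar, because a contaminant at this stage could pass into the library.

2. Plate cells pulsed without DNA on the selective medium, to reveal any background resistance.

3. Pool the colonies aseptically and freeze single-use aliquots, so that every replicate starts from the same population.

4. Incubate uninoculated broth beside the cultures, to show that the medium is sterile.

5. Streak the pool and the final cultures on ordinary purity plates, to catch contamination introduced during handling.

When the blanks stay clear and the plates look pure, sequence the samples and interpret the fitness differences as those of L. lactis.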